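Leave a virus in prolonged wet contact with stainless steel, and you may recover very little. A good antiviral coating tested against that steel can therefore score nothing. It takes a third surface, inert plastic, to show that both were active.

Now consider estimating weathering products by chemical extraction and subtracting the yield of unweathered rock. The unweathered sample can yield more, probably because crushing made its surfaces reactive, so new products are undercounted. Both experimenters subtract a reference that has a sizeable effect of its own.

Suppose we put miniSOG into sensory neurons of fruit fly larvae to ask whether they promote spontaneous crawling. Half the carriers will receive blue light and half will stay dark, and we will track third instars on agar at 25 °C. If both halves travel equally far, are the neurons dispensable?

Our reference, like the steel and the crushed rock, has not been shown to be inert. If carrying the construct slows larvae, we would subtract away the very defect we seek. There is a precedent in C. elegans, where miniSOG in touch neurons can impair crawling without light. Its cause is unknown and results vary between labs, so for flies we have only grounds to check.

Supply the equivalent of the plastic: background-matched larvae without the transgene, both lit and dark. Worms need testing as undisturbed hermaphrodites on food, but you must establish revealing conditions for flies. Interpret the null only if dark carriers match dark noncarriers there.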